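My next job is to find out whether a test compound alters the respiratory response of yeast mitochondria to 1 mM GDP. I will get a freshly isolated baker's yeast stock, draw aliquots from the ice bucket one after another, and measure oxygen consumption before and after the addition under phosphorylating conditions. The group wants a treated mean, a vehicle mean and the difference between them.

These numbers arise sequentially from one stock, so exactly one will be its first GDP response. That one can be around 2.3 times baseline, with later ones sitting near 1.25 for hours. No shuffling can share a single event between two means.

I should therefore record an untreated opener separately, wait 15–30 minutes, and run vehicle until two consecutive baseline-subtracted responses match within my repeatability. Waiting alone isn't known to suffice. My means will come only from balanced, interleaved traces after that, with a last vehicle run verifying stability.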